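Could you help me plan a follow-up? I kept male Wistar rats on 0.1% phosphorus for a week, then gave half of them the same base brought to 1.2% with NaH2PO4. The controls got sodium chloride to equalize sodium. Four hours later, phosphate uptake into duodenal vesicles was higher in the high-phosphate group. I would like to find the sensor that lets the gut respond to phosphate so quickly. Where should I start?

Start by establishing that phosphate caused the rise. Your supplement also delivered roughly 280 mmol of acid per kilogram of food, which sodium chloride does not mimic.

Repeat the switch with three diets: low phosphate, your present formula, and high phosphate at pH 7.2. For the third, begin with 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram. Measure all three in identical water slurries, and adjust the base and the blend until they agree. Balance sodium and potassium throughout, since the blend supplies nearly 2% potassium. Check urine pH and blood bicarbonate too, because equal food pH does not ensure equal acid load.

Keep meal and sampling times identical, and weigh the food eaten, as rats switched to high phosphate may eat much less. Confirm that renal uptake falls and urinary phosphate rises.

If duodenal uptake rises on both high-phosphate diets, pursue your sensor. If it rises only on the acidic one, suspect the formulation. Acidity is an unproven explanation and laboratories disagree, so you need this direct comparison. Meanwhile, report an effect of the NaH2PO4 diet.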